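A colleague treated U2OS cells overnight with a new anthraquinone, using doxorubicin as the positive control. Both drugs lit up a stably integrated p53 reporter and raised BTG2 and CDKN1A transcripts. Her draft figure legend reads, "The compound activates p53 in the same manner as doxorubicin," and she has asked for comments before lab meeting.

The legend needs an experiment in cells that lack p53. Doxorubicin both damages DNA and evicts histones, and it can activate an integrated reporter without p53, so resembling it says little about mechanism. The qPCR cannot rescue the claim, because at least one histone-evicting intercalator also induces endogenous targets in p53's absence.

She should rerun both assays in the parental line and pooled p53-knockout clones, confirming protein loss after drug treatment. Bleomycin should replace doxorubicin, since it leaves nucleosomes intact and should activate the reporter only in parental cells. CBL0137, which damages chromatin, should activate it in both. She should space doses closely, normalize to cell number, and report treated divided by vehicle and treated minus vehicle for each genotype.

If knockout abolishes the response, she can call it p53-dependent. Any remaining induction shows a p53-independent component, though p53 may still contribute. Findings vary between laboratories, so she must check which applies to her line. Meanwhile, the legend should read, "Reporter activity and target transcripts increased; p53 dependence was not tested."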